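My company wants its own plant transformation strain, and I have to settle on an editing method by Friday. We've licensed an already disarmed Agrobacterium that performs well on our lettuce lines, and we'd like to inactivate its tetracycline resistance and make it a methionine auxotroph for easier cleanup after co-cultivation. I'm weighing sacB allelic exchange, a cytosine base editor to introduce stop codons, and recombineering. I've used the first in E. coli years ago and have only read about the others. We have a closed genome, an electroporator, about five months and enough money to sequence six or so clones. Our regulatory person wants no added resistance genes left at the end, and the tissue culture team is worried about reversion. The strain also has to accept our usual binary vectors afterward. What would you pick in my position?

I'd pick sacB allelic exchange and delete both genes. Deletions can't back-mutate, no marker remains, and two sequential edits should take two to three months.

Use a kanamycin suicide vector such as pK18mobsacB, provided your strain is sensitive, with 800 to 1,000 bp arms. Electroporate, confirm integration by PCR, grow overnight without selection, and plate on 5 to 10% sucrose at 28 °C. Screen about 24 kanamycin-sensitive colonies with primers outside the arms.

If your strain gives no verified integrants, try a replicating pVS1 donor, which gives recombination more time. Put FRT-flanked resistance and GFP between the arms, with sacB and a red reporter outside. Grow unselected, plate on that antibiotic plus sucrose, and verify green-only colonies. Transient Flp removes the markers, leaving a small scar to clear with your regulatory person.

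Delete the tetracycline efflux gene first. For auxotrophy, metA is a good candidate, but check your genome for bypass routes, and supplement with about 50 µg/mL methionine throughout.

The alternatives suit other situations:

- Base editing is the fallback if neither donor works, but stop codons can revert and off-target edits could exhaust your sequencing budget.
- Recombineering pays off for many edits, but needs tuning for the strain and plasmid curing.

Sequence two clones after the first edit and four after the second, checking for vector loss and an intact vir plasmid. Then compare binary vector uptake, lettuce transformation and overgrowth against the parent. Try co-cultivation with and without methionine, since the bacteria may need it then, and expect to keep some cleanup antibiotic because explants can feed them.

Before Friday, confirm that your license allows modification and commercial use of derivatives.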